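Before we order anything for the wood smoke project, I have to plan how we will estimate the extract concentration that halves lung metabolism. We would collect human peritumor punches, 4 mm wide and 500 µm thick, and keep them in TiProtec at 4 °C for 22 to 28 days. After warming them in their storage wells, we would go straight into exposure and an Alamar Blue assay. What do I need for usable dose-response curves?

Ordinarily I would use complete TiProtec and approve the punches by live/dead staining, but that would shrink my control signal before any smoke was added. The solution's iron chelators lower Alamar Blue activity in human lung punches stored this long and rewarmed in it, and the stain can overlook the drop. At four weeks, going without them leaves about five times as much signal against which to measure inhibition. I'll bank the punches without deferoxamine or LK 614, normalize each to its prestorage baseline, and fit the curves against unexposed controls stored identically.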